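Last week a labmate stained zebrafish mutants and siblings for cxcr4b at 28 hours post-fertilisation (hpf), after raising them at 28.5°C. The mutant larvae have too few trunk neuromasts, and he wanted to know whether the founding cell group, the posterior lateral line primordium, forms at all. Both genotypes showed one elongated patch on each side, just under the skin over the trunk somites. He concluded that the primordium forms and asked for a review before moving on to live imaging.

His reading is sound. Paired cxcr4b patches at 28 hpf cause trouble when they lie in the epithalamus and are taken for habenular progenitors. There, pineal projection neurons supply most of the stain before habenular expression is established. His patches lie over the trunk somites, far from the pineal, where the migrating primordium normally expresses cxcr4b strongly at this age. The existing embryos can answer his question, and he can finish the analysis in the ordinary way.

1. He should confirm genotypes and match embryos by general morphology, including head angle and pigmentation. Primordium position is a usual staging aid, but it is unsuitable when the mutation might alter migration.

2. He should check that siblings from the same staining batch have clear signal and low background, so that the comparison is fair.

3. He should photograph each flank in lateral view with the same settings. A compact, superficial group of labelled cells along the horizontal myoseptum counts as a primordium.

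4. With genotypes hidden, he should record presence or absence on each side, the length of the stained domain, and the somite reached by its tip. Because cxcr4b is strongest towards the leading end, the stained length should not be reported as the size of the whole structure.

5. He should report the fraction of embryos with primordia for each genotype, treating the embryo as the unit because its two sides are not independent.

He can then state that mutants form a cxcr4b-expressing posterior lateral line primordium by 28 hpf. That claim needs no later fixation or brain counterstain. It leaves open whether the primordium completes its journey, maintains enough cells and deposits neuromasts properly, and his planned live imaging is a suitable next step.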